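Read quickly, a list of neuron pairs ranked by how well one predicts the other looks like a list of excitatory connections. Many leading pairs may be unconnected, however, because the score also climbs when a spike foretells silence. In general, a total that rewards two different behaviours cannot reveal which produced a high value.

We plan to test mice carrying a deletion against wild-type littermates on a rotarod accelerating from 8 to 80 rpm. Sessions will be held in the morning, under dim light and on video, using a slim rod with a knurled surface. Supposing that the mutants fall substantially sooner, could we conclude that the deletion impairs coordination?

Latency to fall is such a total. A slim, textured rod lets a mouse grip and revolve once it can no longer keep up. Walking corresponds to the predicted spikes that the analyst wants, and revolving to the predicted silences that are counted too. Wild types that simply hold on longer would appear more skilful.

The result alone would establish only reduced rotarod performance. The neuroscientist can discard the unwanted pairs, but discarding everything after the first rotation might erase the deletion's real effect. Instead, score each video for time to the first full passive rotation, time remaining until the fall, and number of rotations. The group differences in the two mean times add up to the total gap, showing where it arises. A gap in the first supports a coordination deficit. A gap confined to the second, with fewer rotations, suggests less ability or motivation to hang on.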